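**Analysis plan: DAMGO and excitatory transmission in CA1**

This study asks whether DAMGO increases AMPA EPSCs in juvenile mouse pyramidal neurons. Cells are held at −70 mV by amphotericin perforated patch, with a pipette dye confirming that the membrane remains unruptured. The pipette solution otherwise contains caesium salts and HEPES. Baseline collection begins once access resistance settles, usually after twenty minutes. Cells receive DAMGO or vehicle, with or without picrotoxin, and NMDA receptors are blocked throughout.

Ruptured-patch recordings would need 100 µM pipette spermine, because polyamine loss can inflate EPSCs and occlude enhancement by δ agonists or tianeptine. Perforated patches retain polyamines, so the settled baseline will be used as usual.

We will divide each cell's mean amplitude 10–20 minutes into treatment by its baseline, then model drug, picrotoxin and their interaction, with animal as a random effect. Reports of direct enhancement conflict, especially for µ agonists, so we will check it here. Persistence in picrotoxin will support direct action, whereas disappearance will suggest disinhibition.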